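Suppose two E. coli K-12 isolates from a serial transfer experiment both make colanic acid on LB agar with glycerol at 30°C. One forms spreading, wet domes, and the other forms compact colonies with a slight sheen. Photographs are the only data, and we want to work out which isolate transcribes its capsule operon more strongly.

Transcription supports polymer production, and that polymer either stays anchored or is shed. Thus, shed polymer equals total polymer times the shed fraction. Visible slime can mainly track this product, which determines neither factor, let alone transcription. The compact isolate could therefore express far more, although evidence is too limited to assume so.

Report the order as undetermined until you measure *wza* by RT-qPCR under matching conditions, normalized to 16S rRNA and then the ancestor. Because anchored capsule can hinder pelleting, check supernatants for suspended cells before discarding them.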